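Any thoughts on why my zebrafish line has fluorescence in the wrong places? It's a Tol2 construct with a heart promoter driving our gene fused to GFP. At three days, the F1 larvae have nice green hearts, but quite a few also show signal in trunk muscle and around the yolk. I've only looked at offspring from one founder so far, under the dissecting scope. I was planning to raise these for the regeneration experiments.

The muscle signal is most likely a position effect, with a Tol2 copy picking up a nearby enhancer. Founders often transmit several insertions, which would explain why only some larvae show it. The yolk glow may simply be autofluorescence.

- Compare with non-transgenic larvae at the same settings. Yolk autofluorescence will appear in those too, and often in the red channel as well.
- Outcross two or three more founders and score about 50 positive larvae from each. Patterns that differ between founders indicate insertion effects.
- If every founder gives the same muscle signal, suspect the promoter fragment or an enhancer within your gene, if you used genomic DNA. Rebuild with cDNA and a proven promoter, such as myl7 for cardiomyocytes.

For now, raise the larvae with heart-only signal, sorting them at three days and again at five. Outcross them as adults and keep families in which about half the offspring are positive, all with the same pattern, as expected for a single insertion. Aim for two lines from different founders.

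Before the regeneration experiments, check sections of adult heart, both injured and uninjured, along with some trunk muscle. A clean larval pattern doesn't guarantee adult expression, and you'll want to know that before committing a cohort.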